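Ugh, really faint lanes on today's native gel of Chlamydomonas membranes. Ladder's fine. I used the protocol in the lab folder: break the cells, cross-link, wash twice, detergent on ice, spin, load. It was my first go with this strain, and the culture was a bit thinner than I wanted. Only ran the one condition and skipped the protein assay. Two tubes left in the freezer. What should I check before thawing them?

Check how much material you actually loaded, because a thin culture and two washes make underloading the best bet. The good ladder suggests the run was fine, though a prestained one won't vouch for your staining. Stain the gel fully if you haven't, and try silver if Coomassie shows little.

Measure any leftover extract with a detergent-compatible protein assay, or measure chlorophyll in 80% acetone. Aim for roughly 30 to 50 µg protein or 5 to 8 µg chlorophyll per mini gel lane.

Then think back to the last spin. A tiny pellet and pale supernatant suggest too little material. A substantial dark green pellet suggests poor extraction, either because this strain didn't break well or because cross-linking made the membranes resist mild detergent. Find out whether it has a cell wall, and look at any leftovers under the microscope. Many intact cells call for harsher breakage, while broken but insoluble material points to cross-linking or detergent.

If nothing is left to test, thaw just one tube on ice, assay it and extract a small portion, keeping both supernatant and pellet. Dilute membranes can be pelleted and resuspended in less buffer before adding detergent. If both tubes are already cross-linked and extraction is poor, see whether 1% SDS at room temperature releases more from another portion, though only covalently linked complexes are likely to survive. Run that without Coomassie, with 0.1% SDS in the cathode buffer. Otherwise, grow a fresh culture and compare no cross-linker, a quarter dose and the full dose.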